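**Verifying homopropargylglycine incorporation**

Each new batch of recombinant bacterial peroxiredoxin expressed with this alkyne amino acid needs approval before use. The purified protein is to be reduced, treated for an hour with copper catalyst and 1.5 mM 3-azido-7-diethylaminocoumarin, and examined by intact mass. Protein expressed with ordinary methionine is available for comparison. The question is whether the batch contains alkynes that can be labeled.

1. Do not accept dye attachment alone as proof. A reduced bacterial peroxiredoxin is modified by millimolar azidocoumarin in an hour with no alkyne or copper present.
2. Test the reagent first. Give reduced, methionine-grown protein either 1.5 mM azide or vehicle, omitting copper. Keep buffer, lighting and duration as in the assay, so that the outcome applies to it.
3. Include the matching aminocoumarin as the dye-only control, because it separates the fluorophore's behavior from the azide's.
4. Desalt, and deconvolute on both sides of the parent mass, since one side product is lighter.
5. Read the shifts separately. A click adds 258.28 Da, whereas +230.27 Da fits dye minus N₂ and is no evidence of an alkyne. Assign −32.06 Da as sulfur loss, and −34.08 Da as dehydroalanine.
6. If step 2 gives new peaks, see whether blocking thiols and excluding light removes them. Neither fix is assured, so repeat the test before continuing.
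7. Once that test is clean, run the click under the same conditions, and pass batches that gain multiples of 258.28 Da.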